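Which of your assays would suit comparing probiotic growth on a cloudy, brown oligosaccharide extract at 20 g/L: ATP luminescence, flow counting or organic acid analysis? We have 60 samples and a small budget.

I'd choose organic acid analysis, because it tolerates colour and filtering removes the cloudiness. It measures fermentation rather than cell numbers, so compare substrates within each strain.

1. Include uninoculated extract, a no-carbohydrate control and a glucose control, with cultures in triplicate.
2. Measure lactate and acetate at 24 hours and subtract starting values, since extracts often contain acids already.
3. Record pH too, and save money by running just one starting sample per medium.
4. Check the extract for free sugars, which at 20 g/L could support considerable growth by themselves.

If you need cell numbers, plate a few key cultures. Flow counting is worthwhile only if stained cells separate clearly from extract particles. ATP is quicker, but brown compounds quench the signal, so it needs dilution and spike recovery checks.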